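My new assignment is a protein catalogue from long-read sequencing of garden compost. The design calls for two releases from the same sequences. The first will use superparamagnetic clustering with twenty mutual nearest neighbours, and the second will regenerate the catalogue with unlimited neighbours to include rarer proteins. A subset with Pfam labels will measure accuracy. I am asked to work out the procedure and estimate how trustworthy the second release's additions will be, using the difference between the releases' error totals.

That subtraction only measures the additions if everything else stays put, and regenerating the catalogue guarantees nothing of the sort. In PDB data judged by SCOP, opening K from 20 to all neighbours raises errors by more than a third, chiefly among sequences that were clustered before. The additions there are about 90% right. On bacterial genomes, the same change loses accuracy and even shrinks coverage.

I cannot assume that compost proteins will share the PDB error pattern. For any two releases, I will keep three tallies, covering proteins present in both, proteins gained and proteins lost. The additions' reliability will come from their own tally.

I also want a design that leaves earlier assignments alone. Raising K gradually with freezing works on PDB, SwissProt and bacterial genomes, so it is my starting point for this mixed community.

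I will throw out matches with E greater than 0.1 and turn the remainder into distances with d = −1/log10(E). My first graph will use K=2. The temperature will run from 0.0001 to 2 in 0.01 steps, each with 200 iterations starting from the last step's spins. I will use 20 spin states and link neighbours at correlations over 0.5.

Any cluster that melts without separating into at least two pieces of three or more proteins is a leaf. I will freeze its members and let the one with the minimum summed distance to the others stand in for it. Stand-ins and unassigned proteins then go into K=6, and the cycle repeats at 20, 64 and unlimited neighbours.

The Pfam subset will let me check coverage and errors against plain K=20. Leaves might be pure fragments of families, so I will also count leaves per Pfam family and merge where necessary. I will propose issuing the first release after the K=20 stage and the second after the final stage, with the earlier assignments retained.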